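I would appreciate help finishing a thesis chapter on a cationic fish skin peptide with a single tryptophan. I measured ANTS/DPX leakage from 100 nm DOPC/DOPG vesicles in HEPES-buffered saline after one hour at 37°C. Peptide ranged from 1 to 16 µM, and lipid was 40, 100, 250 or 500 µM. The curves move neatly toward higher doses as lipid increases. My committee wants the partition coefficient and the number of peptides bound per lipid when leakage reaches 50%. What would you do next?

I would use the tryptophan to measure how much peptide remains in solution. It is tempting to regress your 50% doses on lipid concentration and call the slope the bound ratio. That is equi-activity analysis, and it is useful for predicting doses, but its binding parameters are apparent even when the regression looks flawless. Its partition coefficient may be several times the fluorescence value, enough to make mostly free peptide seem mostly bound. This has not been established across many peptides, so compare the two for yours and do not borrow a correction.

First, prepare vesicles without ANTS or DPX. At each of your four lipid concentrations, add peptide across your range, including the 50% dose. Use the concentrations present during incubation, before any dilution, and keep your saline, temperature and one-hour wait.

Second, acquire whole emission spectra with excitation at 280 nm and the stirrer running. From each, subtract a blank containing the same amount of vesicles.

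Third, measure an accurately known peptide solution without lipid and fit it to a log-normal band. Its maximum should be close to 355 nm.

Fourth, resolve each sample into two log-normal components. For free peptide, retain the standard's position and width and fit only the height. For bound peptide, let all three parameters float. You do not have to reach complete binding.

Fifth, compute free peptide as F = standard concentration × sample free-band height/standard height. For total peptide P and lipid L, the bound ratio is x = (P − F)/L. The mole-fraction partition coefficient is K = x × 55.3 M/F, with F in molar units and 55.3 M representing water.

Sixth, inspect the results. Buried tryptophan should emit at roughly 330–335 nm, and x cannot be negative or exceed P/L. Run dynamic light scattering on your actual mixtures to see whether they aggregate.

Finally, show your committee K for every condition and interpolate where necessary. It can pass through peaks or dips as peptide or lipid increases, which one fitted constant would conceal.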